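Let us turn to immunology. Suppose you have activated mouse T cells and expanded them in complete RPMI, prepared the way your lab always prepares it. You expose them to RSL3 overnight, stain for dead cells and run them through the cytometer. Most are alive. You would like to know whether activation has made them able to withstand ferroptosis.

Before crediting the cells, ask what "complete" means. T cell medium usually includes β-mercaptoethanol, and that additive can hide RSL3 sensitivity, although the drug strikes downstream of cysteine delivery. The evidence from neurons is thin and inconsistent across labs, so check it in your lymphocytes. Wash them, divide them, and run the dose series with and without the thiol, making drug dilutions in the corresponding medium. Give each condition its own vehicle control, especially as mouse T cells may suffer from withdrawal alone. If they cannot manage without it, their survival cannot establish intrinsic resistance.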